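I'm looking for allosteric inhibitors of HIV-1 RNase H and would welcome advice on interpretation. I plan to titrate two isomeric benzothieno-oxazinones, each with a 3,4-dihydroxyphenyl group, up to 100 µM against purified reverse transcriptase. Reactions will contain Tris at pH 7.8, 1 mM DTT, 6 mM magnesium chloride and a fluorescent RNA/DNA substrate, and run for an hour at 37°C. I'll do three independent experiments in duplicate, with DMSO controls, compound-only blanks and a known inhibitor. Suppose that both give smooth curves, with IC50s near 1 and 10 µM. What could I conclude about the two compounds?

The dihydroxyphenyl group is a catechol, which can bind metals, and RNase H needs magnesium. Could the compounds simply be starving the enzyme of it? You have 6 mM magnesium against at most 0.1 mM compound, so even complete one-to-one binding would remove less than 2%. At IC50s of 1 and 10 µM, the most they could remove is roughly 0.02% and 0.2%. That cannot halve the activity, so magnesium depletion does not explain either curve.

Your compound-only blanks account for intrinsic fluorescence, the DMSO controls account for solvent, and the known inhibitor confirms that the assay responds. Because both isomers are tested under the same conditions, their IC50s can be compared directly. Fit each independent experiment separately and report the geometric mean and confidence interval from the three values. A consistent tenfold gap is well beyond ordinary scatter for this kind of assay.

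A dose-response curve does not locate a binding site, however. Binding to the metals within the active site would require no depletion of the solution, so assigning an allosteric mechanism would take a follow-up, such as competition with an active-site inhibitor, mutagenesis or a structure.

You could conclude that both compounds inhibit HIV-1 RNase H activity in this assay, and that one is about ten times as potent as its isomer. The 1 µM compound is the better candidate to take into those binding-site experiments.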